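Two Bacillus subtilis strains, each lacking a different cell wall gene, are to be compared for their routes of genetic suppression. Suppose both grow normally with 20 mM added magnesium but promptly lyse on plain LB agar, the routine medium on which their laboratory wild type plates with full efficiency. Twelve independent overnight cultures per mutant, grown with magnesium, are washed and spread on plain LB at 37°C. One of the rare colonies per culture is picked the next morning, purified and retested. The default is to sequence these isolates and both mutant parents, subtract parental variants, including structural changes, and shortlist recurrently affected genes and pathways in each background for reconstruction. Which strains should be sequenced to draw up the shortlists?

Subtracting the parent and looking for recurrence works when the isolates arise independently, carry few incidental mutations, and have been selected for overcoming the defect you care about. Your separate cultures, with one colony taken from each, largely provide independence. A suppressor already present in a shared inoculum could appear several times, but it would show up as an identical allele, whereas different alleles of one gene indicate separate events. Incidental mutations should be scarce, since a few dozen generations at normal mutation rates yield well under one per genome.

The stronger reason to add strains would be adaptation to the medium. In serial passage experiments, improved growth on LB can produce recurrent mutations unrelated to the deleted gene, and wild-type lines evolved in parallel help to identify them. Here, though, selection is a single plating on which the parents promptly lyse, so a mutation that merely improves growth on LB cannot produce a colony. Your wild type also plates with full efficiency, so its colonies would be essentially unselected and would give you nothing useful to subtract. A mutation that rescues by improving magnesium uptake, for example, would still be a real route of suppression.

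Could the overnight cultures or magnesium carryover mislead you? Both mutants grow normally with magnesium, so there should be little pressure to enrich particular variants before plating. Washing limits carryover, and purification and retesting remove colonies that survived only transiently.

That leaves differences between the starting strains. Comparing each isolate with its own parent removes both laboratory background variants and those acquired during construction, so a wild-type genome would not change which mutations you call new. Your analysis also includes structural changes, which matters because amplifications and deletions can suppress. Twelve isolates may miss rare routes, so absence from one shortlist will not establish that a route is specific to the other background, but that is a question reconstruction can answer.

Go ahead with your default and sequence the 24 retested suppressors and the two mutant parents, 26 strains in all.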